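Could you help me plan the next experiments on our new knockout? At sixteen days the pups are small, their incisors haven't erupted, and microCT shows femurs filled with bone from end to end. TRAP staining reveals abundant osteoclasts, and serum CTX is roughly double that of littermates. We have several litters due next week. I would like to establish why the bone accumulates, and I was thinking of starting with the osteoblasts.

A filled marrow cavity despite abundant osteoclasts suggests that those cells cannot excavate bone. Doubled CTX is compatible with that, probably because so many feeble cells contribute to it. Normalizing to TRAcP 5b is unsafe too, since the knockout may also hinder TRAP release. I would test resorption itself first.

With so little marrow available, collect spleens from about six knockouts and six littermates. Do it before three weeks, as these pups may die young. Grow one million splenocytes per well in mineral-coated 24-well plates with M-CSF (25 ng/ml) and RANKL (50 ng/ml) for seven days, feeding on alternate days. Include longer cultures on bone slices, reading medium CTX for collagen digestion.

Remove the cells with 10% bleach, and divide each mouse's resorbed area by its multinucleated TRAP-positive count from parallel wells. Fix a margin beforehand from wild-type variability. If osteoclasts form and the confidence interval for the knockout/wild-type ratio lies below that margin, resorption is defective. Rudimentary ruffled borders in your sections would back that up.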